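Selecting by a marker collects whatever carries it, intended or otherwise. When brain astrocytes are sorted with the antibody ACSA-2, dimly stained material adds neuronal and vascular RNA to the sample, possibly because scraps of astrocyte membrane adhere to it. Routine gates for live, single cells let it through.

Similarly, a pair of surface markers that isolates glial progenitors from spinal cord yields mainly neurons from embryonic rat dorsal forebrain, where neurons share the profile. The sorter still reports excellent purity. In neither case would more samples correct the error.

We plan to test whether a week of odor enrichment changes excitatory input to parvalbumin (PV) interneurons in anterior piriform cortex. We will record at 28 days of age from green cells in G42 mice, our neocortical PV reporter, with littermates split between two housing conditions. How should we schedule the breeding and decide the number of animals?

Sample size depends on what is being sampled, and a marker borrowed from another region may select another population. Green fluorescence is our sorting gate, and piriform is our dorsal forebrain. Extra litters would only add confidence to an effect assigned to the wrong cells.

Piriform G42 cells, besides being sparse, are not fast-spiking. They adapt and average about 450 MΩ, against 75 MΩ for local PV-Cre cells. Choosing brighter cells, which helps with astrocytes, is not a known remedy here. Schedule a PV-Cre reporter cross first, and use a pilot cohort to confirm PV staining and fast spiking. Then calculate animal numbers from the variation in synaptic input between those mice.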